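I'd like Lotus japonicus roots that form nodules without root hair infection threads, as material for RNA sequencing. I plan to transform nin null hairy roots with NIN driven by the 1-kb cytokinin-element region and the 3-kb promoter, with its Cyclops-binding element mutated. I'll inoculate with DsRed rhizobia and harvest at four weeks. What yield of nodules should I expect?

Your design removes one input from a control system that has already been pared down. When a system only just does its job, a further loss can stop even processes that would ordinarily survive it, probably because the discarded parts provided backup.

Here the paring is the 1-kb enhancer, and the further loss is the Cyclops site. Expect no nodules to harvest. You might then decide that organogenesis requires that site, although a longer enhancer supports nodules without it.

Rebuild with about 5 kb: the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. With that fragment, the mutation still abolishes root hair infection threads, but nodules form. Include an intact-promoter control, and before collecting RNA, count total and fluorescent nodules separately and section a sample to confirm which are uninfected.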